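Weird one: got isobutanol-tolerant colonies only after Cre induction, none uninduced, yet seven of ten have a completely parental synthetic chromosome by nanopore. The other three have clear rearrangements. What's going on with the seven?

The seven probably escaped SCRaMbLE, and three rearranged in ten is unsurprising. Recombination kills or slows many cells, favoring those with mutated Cre, or mother cells if your promoter is daughter-specific. A blank uninduced plate doesn't measure this background.

Why such cells grow only after induction is unclear. They may carry changes outside the synthetic chromosome, or a copy number change that leaves its structure looking parental. Check aneuploidy first, since an extra whole chromosome creates no new junctions. Plot your existing read depth across all chromosomes, normalized to the genome median, and check ploidy by flow cytometry, since whole genome doubling won't show in relative depth.

Next come point mutations or Ty insertions, followed by transient adaptation. Restreak the seven without isobutanol or inducer, lose the Cre plasmid, and compare growth with the parent after about 20 generations. Drop any that lose tolerance. For stable ones, call variants across the genome against your own parent, adding Illumina for small indels. Also inspect depth and reads by loxPsym segment, because assemblies can collapse duplications. If nothing turns up, backcross a stable isolate and sequence tolerant and sensitive spore pools.

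Zero uninduced colonies doesn't yet prove Cre is responsible, since the inducer, solvent or culture history could affect survival. Repeat with Cre and empty vector, each with and without inducer, plating equal viable counts from three independent cultures. That also exposes a jackpot, in which your seven are siblings of one spontaneous mutant.

To enrich for rearranged clones, add a URA3/LEU2 cassette between inverted wild-type loxP sites, which Cre flips from Ura+ to Leu+. Select on isobutanol without leucine, and still genotype, because the switch records only Cre activity.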